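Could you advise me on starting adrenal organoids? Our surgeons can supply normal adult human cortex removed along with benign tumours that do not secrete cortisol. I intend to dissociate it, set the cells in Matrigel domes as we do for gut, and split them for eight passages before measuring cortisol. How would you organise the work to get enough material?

I would change both the format and the timetable. Adult human adrenocortical cells grow adherently in Matrigel, and you will lose most of them when you split the domes. Left floating without matrix, they gather into cortisol-secreting organoids that you can passage. Even these slow down markedly after about the third passage, so an eight-passage schedule is a poor way to build up material. Put the dissociated cells straight into low-adhesion 24-well plates at 30,000 per well, leave out the gel, and size your cortisol experiment to what you can grow by passage three.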